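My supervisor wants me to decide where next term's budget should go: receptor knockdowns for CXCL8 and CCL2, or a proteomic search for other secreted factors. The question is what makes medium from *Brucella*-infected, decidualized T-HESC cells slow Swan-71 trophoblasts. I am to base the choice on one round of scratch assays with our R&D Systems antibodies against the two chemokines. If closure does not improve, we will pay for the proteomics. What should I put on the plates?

The expensive decision hangs on a negative result, so I need a negative I can trust. My instinct is to add plenty of antibody, but in these cells the pair at 1 µg/mL each gives no rescue and slows the control, whereas 0.5 µg/mL each restores closure. The high dose could send us searching for replacements for chemokines that really matter. It may remove a baseline the cells need, though I do not have to settle that to choose a project.

I will make the pair at 0.5 µg/mL each my deciding condition, preincubating for 1 hour and leaving it in for all 18 hours. Single antibodies at 0.5 and 1 µg/mL will help me see what each contributes. Every dose goes into both infected-cell and control medium, with antibody-free wells and isotypes matched for total antibody.

My benchmark is unblocked control medium, since two equally sluggish groups would show no recovery. If blocking fails and slows the control, I will lower the dose before spending anything. If the pair rescues and the isotype is inert, I will recommend the knockdowns.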